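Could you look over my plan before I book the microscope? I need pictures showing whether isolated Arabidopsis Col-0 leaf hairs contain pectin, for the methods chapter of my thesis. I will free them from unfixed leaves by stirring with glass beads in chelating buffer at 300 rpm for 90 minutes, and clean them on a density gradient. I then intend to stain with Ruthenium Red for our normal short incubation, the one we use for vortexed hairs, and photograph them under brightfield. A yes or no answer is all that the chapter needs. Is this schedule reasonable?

Yes, your schedule is fine. The release method does matter for staining time when the dye is Toluidine Blue O. Five minutes in that dye colours most vortexed Col-0 hairs pink-purple, but leaves most gently stirred ones clear or faint. Those need the longer stain of at least an hour, and reading them early makes them seem to lack pectin that they contain.

You are using Ruthenium Red. With that dye, stirred and vortexed Col-0 hairs show no visible difference, and stirring calls for no additional staining time. This holds whatever lies behind the slow response to Toluidine Blue O, so you can work as you normally would.

1. Stir the leaves with the beads and chelating buffer at 300 rpm for the planned 90 minutes.
2. Collect the released hairs and purify them on your gradient. If you need several batches for the figure, prepare them all alike.
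3. Resuspend the hairs gently so that the portion you take represents the preparation.
4. Add Ruthenium Red at your laboratory's usual concentration and incubate for the usual time. Follow the same handling that you use for vortexed material.
5. Mount the hairs and view them under brightfield, keeping the illumination and camera settings constant between pictures.
6. Look for red in the hairs themselves. Colour in a clump of material attached to a hair does not tell you about that hair's wall.
7. Photograph representative fields, and give the release conditions, dye concentration and incubation time in the legend.

Red walls will answer your question, since they indicate that the isolated hairs contain pectin. Word the legend in terms of presence, because uniform colour does not measure how much of the original pectin remains. Book the microscope for your normal slot and use the short incubation as planned.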